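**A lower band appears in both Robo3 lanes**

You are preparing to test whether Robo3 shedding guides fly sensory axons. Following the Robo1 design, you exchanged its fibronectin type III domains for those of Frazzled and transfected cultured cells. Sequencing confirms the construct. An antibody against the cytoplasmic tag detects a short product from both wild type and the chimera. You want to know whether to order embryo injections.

**Likely cause:** The exchange protects Robo1 but does not protect Robo3. The cut may lie elsewhere, or the protease may accept the replacement. The chimera also stops detectably associating with RPTP69d and no longer gets its help reaching the surface, so an axon defect could be unrelated to shedding.

**Remedy:** Postpone the injections. Label each end of native Robo3 differently, collect lysate and medium, and locate the cut by running deglycosylated fragments beside truncation standards. Build several short deletions or equal-length substitutions there, sparing the native fibronectin domains where possible.

At comparable expression, look for less released ectodomain and a clearly smaller value of fragment/(fragment + intact receptor). Then check that each candidate pulls down RPTP69d and Slit, and that adding RPTP69d raises its surface-to-total ratio as much as wild type's. Make flies only from candidates meeting every condition, and repeat the cleavage blot on neural tissue.

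**Limits:** The evidence concerns one chimera in cell culture. Other boundaries, including removal of the whole stalk, might work but need the same checks.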